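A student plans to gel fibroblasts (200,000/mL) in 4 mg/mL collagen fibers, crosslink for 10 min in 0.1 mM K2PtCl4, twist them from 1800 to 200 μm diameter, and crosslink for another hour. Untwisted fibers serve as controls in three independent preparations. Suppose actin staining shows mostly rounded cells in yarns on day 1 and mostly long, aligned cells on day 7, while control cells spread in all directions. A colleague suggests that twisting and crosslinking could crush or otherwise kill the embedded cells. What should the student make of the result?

I start with what actin staining can tell me. Its usual interpretation comes from cells on flat surfaces, where they are accessible to dye, easy to see, and shaped by their own activity. A dense yarn could hide its core or deform cells passively. But a 200 μm yarn is thin enough to examine by confocal imaging or sectioning, and passive stretching should be evident straight after twisting. These cells are round on day 1 and elongate later, which requires living cells.

Could twisting still crush many of them? The cross-section falls about 80-fold, but the starting gel is almost entirely water, which escapes. At a few picoliters each, the cells initially occupy less than 0.1% of the volume, rising to roughly 5% if length stays similar. They need not shrink with the gel. Shear may injure some, but there is room for them, and the maximum diffusion distance of 100 μm is short enough for feeding at this density.

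Then I consider the platinum. It reacts with proteins and DNA, so toxicity is possible, although the exposure is only 70 minutes at 0.1 mM and collagen binds some of it. To explain away the result, it would have to leave the cells largely dead or incapable of spreading. Widespread lethal damage would produce persistently round cells, fragments or an empty yarn by day 7. Partial early loss remains possible because survivors can spread and divide, but that would not explain their shared direction.

I would read this as viable fibroblasts spreading over the week and aligning with the twisted matrix, while controls spread without a directional cue. Early rounding is consistent with recent embedding in dense collagen. The colleague's concern does not overturn that conclusion. A day 1 live/dead stain and cell counts would be needed only if the student also wants to state what fraction survived.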